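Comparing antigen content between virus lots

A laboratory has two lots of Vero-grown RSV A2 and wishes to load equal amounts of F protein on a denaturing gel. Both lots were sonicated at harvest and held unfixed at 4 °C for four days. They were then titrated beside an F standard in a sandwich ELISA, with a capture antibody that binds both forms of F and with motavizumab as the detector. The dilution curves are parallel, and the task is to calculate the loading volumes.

Sonication and several days of refrigeration matter when a result depends on prefusion F, which refolds irreversibly on unfixed particles. Here the quantity required is total F. Both assay antibodies recognize either conformation, and the gel will denature the protein anyway, so the usual calculation is appropriate.

Subtract the blank, read each lot from the linear region of the standard curve, and multiply by its dilution factor. Divide the desired mass of F by that concentration to obtain the loading volume. The existing lots can be used as they are.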